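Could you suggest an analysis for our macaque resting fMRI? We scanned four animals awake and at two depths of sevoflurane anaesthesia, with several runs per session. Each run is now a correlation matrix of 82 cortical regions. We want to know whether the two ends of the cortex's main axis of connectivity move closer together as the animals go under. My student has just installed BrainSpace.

Measure each run's principal gradient range, maximum minus minimum, using diffusion map embedding, and plan several kernel and density settings now. The usual combination, normalized angle at 10% density, can miss contraction with an atlas this coarse. It keeps about eight connections per region and compresses similarities, which may hide state differences.

1. Declare cosine similarity, 10% density and alpha 0.5 as primary.
2. Add normalized angle at 10%, 50% and 90% density, which means BrainSpace sparsity 0.9, 0.5 and 0.1. Leave alpha alone, since it matters little.
3. Confirm that every affinity graph is connected. Fragmentation pushes eigenvalues toward one and inflates range. If it occurs, raise density for all runs.
4. Compare states within identical settings, accounting for repeated runs from each animal.
5. Report standardized effects for every variant, and check that their directions agree.

Do not pick the smallest p-value, or read a null under the defaults as an unchanged cortex. Support for cosine is still thin, so use the variants to see how much your own conclusion depends on it.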